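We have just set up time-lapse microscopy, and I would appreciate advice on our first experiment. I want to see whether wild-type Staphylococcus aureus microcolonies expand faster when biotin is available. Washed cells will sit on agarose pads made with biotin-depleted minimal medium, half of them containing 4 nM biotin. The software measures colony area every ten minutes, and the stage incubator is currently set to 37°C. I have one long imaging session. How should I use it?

Turn the stage down to 30°C and let it stabilise before imaging both kinds of pad. S. aureus makes biotin, and at 37°C an outside supply may add no speed, however precisely you measure. Cooler growth can reveal a substantial advantage.

Allow for doubling times of several hours. Fit ln(area) against time while colonies remain a single layer and grow exponentially, then compare ln2/slope between treatments. Evidence from liquid cultures is mixed and may not carry over to pads, so check other temperatures when you can, especially before declaring no benefit.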